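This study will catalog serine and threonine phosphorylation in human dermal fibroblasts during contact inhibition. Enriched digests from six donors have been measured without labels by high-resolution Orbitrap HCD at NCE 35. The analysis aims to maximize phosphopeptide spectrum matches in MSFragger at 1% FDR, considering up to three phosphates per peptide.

Phosphate will be specified exclusively through labile mass offsets (0, 79.96633, 159.93266 and 239.89899 on S, T and Y), including for multiply phosphorylated peptides. Delta mass localization will use a fragment remainder of −18.01056.

No variable phosphorylation will be included, because most phosphates dissociate at this energy and intact forms supply little fragment evidence. A hybrid of variable modifications and offsets, although comparable near NCE 25, would be expected to forfeit upward of a tenth of the matches here. Sites will be assigned separately by PTMProphet in lability mode.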